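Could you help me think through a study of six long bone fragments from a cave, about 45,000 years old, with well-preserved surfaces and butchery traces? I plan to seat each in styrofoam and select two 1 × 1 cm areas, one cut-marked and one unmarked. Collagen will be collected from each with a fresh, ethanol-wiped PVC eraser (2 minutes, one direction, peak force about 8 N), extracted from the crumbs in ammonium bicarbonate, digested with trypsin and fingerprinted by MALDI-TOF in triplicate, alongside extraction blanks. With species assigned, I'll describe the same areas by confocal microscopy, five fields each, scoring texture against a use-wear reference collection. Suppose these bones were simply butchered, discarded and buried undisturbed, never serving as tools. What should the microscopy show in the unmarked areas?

Let's follow one unmarked square in order. Butchery and quiet burial should leave natural bone texture, perhaps with scattered, randomly oriented sediment scratches. But we rub that square before imaging it, so we need to know whether an eraser can alter bone at the scale a confocal microscope sees.

We have up to 8 N on roughly half a square centimetre, or about 0.2 MPa, against a bone hardness of roughly 500 MPa, possibly less after burial. Bulk crushing is therefore no concern. However, PVC erasers commonly contain mineral filler such as calcite, with a hardness of roughly 1,500 MPa, and they can drag along cave grit, including quartz at roughly 10,000 MPa. Those grains concentrate the load at their tips, so we effectively have a soft polishing pad carrying an abrasive.

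At two or three strokes a second, we make roughly 300 passes, or about three metres of sliding over the same centimetre, all in one direction. Scratches only tenths of a micrometre deep could escape the eye, yet the microscope resolves height differences of tens of nanometres. Wiping with ethanol does not remove the filler, and all five fields lie inside the rubbed patch. Crumbs and plasticiser may also fill pits or add gloss, although cleaning can reduce that smaller problem.

So we should expect the unmarked areas to show fine parallel striations along the rubbing direction, with somewhat smoothed high points and possibly residue. Against the reference collection, these could score as use-wear even though the bones were never tools, and the cut-marked areas would carry the same overprint. We should do the microscopy first, then collect collagen away from surfaces of interest, recording the location and stroke direction. Imaging one expendable patch before and after rubbing would show how large the alteration is on this material.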